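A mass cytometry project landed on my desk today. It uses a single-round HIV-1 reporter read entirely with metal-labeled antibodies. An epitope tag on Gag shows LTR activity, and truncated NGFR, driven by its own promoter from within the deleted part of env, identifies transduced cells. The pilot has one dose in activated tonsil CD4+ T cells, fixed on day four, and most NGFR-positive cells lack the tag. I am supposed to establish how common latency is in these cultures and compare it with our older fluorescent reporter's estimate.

Reading metals instead of colors changes nothing about how the signal is made. Tagged Gag still needs Tat for transcription and Rev for RNA export. The NGFR cassette lies between their coding exons, and intact exons do not ensure normal expression. If I simply count tag-negative cells, I may be counting a shortage that we built in.

So my priority is a version with NGFR beyond both second exons, around the env/nef junction. I will accept losing Nef. Env stays disabled by its own deletion, and I will check the map for preserved splice sites, Rev response element, polypurine tract and 3′ LTR. Merely shrinking the insert is unproven, since either intron length or promoter interference could be responsible.

Labs disagree about the placement effect, so I want direct evidence here. After parallel transfections of the reporters and their unmodified parents, I will quantify spliced tat/rev by RT-qPCR against gag, followed by each transcript separately. Even the downstream version could be short of rev.

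One dose cannot support the comparison with our older reporter, because heavier infection lowers the latent share. I need titrations, with the active fraction defined as tag-positive, NGFR-positive cells divided by all NGFR-positive cells, and likewise for the colors. I will plot that against total infection and compare Deming fits only where the ranges overlap, allowing for error on both axes. Sampling should extend past day five to let slow starters appear.

Then come separate rescues in trans. Added Tat should lift a deficient reporter's active fraction and weaken its dependence on dose. Added Rev should chiefly improve the Gag signal after stimulation. I will judge responsiveness with PMA and ionomycin, since adding an HDAC inhibitor could conceal the defect.

Nef might matter in tonsil cells. If we turn out to need it, any design retaining it must be validated against its parent before I call its silent cells latent.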